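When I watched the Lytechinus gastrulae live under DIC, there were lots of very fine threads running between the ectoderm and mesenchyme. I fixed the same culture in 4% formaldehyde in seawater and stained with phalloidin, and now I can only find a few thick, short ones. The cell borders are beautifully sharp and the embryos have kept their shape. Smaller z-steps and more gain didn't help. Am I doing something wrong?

Your staining is probably fine. Thin sea urchin filopodia (cytonemes) survive seawater formaldehyde poorly, while cortical actin and thick protrusions persist, so no imaging adjustment will recover them. To confirm, watch one embryo under DIC as you draw fixative under the coverslip, then check again after washing.

I would split the next culture and compare these changes with your current method:

1. First, fix in PEM, a cytoskeleton-stabilizing buffer that preserves basal ectodermal threads. Start with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Remove most seawater, since its calcium consumes EGTA, then add at least 20 volumes for 20 minutes at room temperature. The recipe may need adjusting for Lytechinus, so check with phalloidin for long threads and an intact blastocoel.
2. If the threads still vanish during fixation, add 0.1 to 0.25% EM-grade glutaraldehyde for faster crosslinking. Quench autofluorescence with fresh 0.1% sodium borohydride in PBS for ten minutes before staining.
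3. If they vanish during processing, let embryos settle instead of spinning, exchange solutions gradually, and limit permeabilization to five or ten minutes in 0.1% Triton. Mount in buffer with spacers and image that day.
4. If you use bottled formalin, switch to methanol-free formaldehyde, which preserves actin better.

Even good fixation may lose the finest threads, so measure lengths and numbers live, using DIC or injected mRNA encoding membrane GFP or Lifeact. Injecting one blastomere at the two-cell stage makes labeled threads stand out against unlabeled neighbors.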